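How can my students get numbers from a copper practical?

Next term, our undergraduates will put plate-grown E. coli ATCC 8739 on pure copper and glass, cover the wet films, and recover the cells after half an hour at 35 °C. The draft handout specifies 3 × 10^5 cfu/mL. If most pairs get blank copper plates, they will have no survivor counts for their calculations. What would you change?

Give them more cells. Use 400 µL at 2 × 10^8 cfu/mL in 1/500 nutrient broth, under a 4 × 4 cm plastic cover in a humid box.

You might expect such a crowd to soak up the copper and spoil the demonstration. In this system, however, the half-hour log reduction shows no detectable drop from around 10^5 to 10^9 cfu/mL. Students calculate log10(glass count / copper count), and while that stays level, survivors rise in proportion to the cells applied.

Harvest extra plates to make the suspension. Broth-grown cells are harder to kill on copper, so that shortcut would alter the result. Changing the exposure alters it too.

Labs don't all get the same answer on density, so include a check in your rehearsal. Split replicate cultures between the old and new densities, give each its own glass controls, and expose them together briefly enough to count survivors from both. Unless the log reductions differ by more than the replicates do, put the denser suspension in the handout.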